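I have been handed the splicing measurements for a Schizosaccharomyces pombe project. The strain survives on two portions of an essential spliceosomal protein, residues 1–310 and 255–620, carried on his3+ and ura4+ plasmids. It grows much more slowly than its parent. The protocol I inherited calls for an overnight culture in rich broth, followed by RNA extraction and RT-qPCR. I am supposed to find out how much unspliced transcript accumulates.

Residues 255–310 are encoded on both plasmids, and that worries me. Recombination there could restore the whole gene, so staying alive would no longer require both constructs. Overnight in rich broth, faster revertants could spread and make me underestimate intron retention.

I will leave histidine and uracil out of every plate, starter and final culture, and accept the wait. I have no evidence yet of reversion in this organism, and selection could miss recombinants keeping both markers. I will therefore blot each harvest for both portions beside a full-length control, rejecting any with intact protein.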